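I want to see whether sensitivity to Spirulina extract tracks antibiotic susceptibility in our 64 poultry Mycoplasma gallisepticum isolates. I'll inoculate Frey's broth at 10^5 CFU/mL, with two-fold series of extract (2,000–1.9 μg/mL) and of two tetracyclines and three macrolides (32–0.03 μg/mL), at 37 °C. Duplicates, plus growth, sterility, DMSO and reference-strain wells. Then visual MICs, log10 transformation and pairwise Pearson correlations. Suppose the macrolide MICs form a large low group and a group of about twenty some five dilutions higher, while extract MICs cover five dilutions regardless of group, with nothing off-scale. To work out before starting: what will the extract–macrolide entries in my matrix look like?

I'm picturing two clusters on the macrolide axis, with extract MICs spread similarly over both. The five-dilution gap, about 1.5 log10 units, will supply most of the macrolide variance, and it contributes essentially no covariance if extract sensitivity ignores the grouping. That fits ribosomal resistance mutations having little bearing on a crude extract's action.

Could an error fail to cancel? Each isolate's inoculum and growth rate affect both assays, so a slow grower could look more sensitive to everything. But a shared shift of about one dilution is small beside that gap and should add only a weak positive correlation.

The extract wells also differ from the antibiotic wells in carrying pigment, which could obscure the phenol red change. A constant offset wouldn't alter Pearson's r, however, and uneven reading errors would mainly add noise. With nothing off-scale and a five-dilution spread, I see no sign that colour is dictating the endpoint.

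I expect all three extract–macrolide entries to be near zero, roughly between −0.25 and +0.25 with 64 isolates, and probably non-significant. They should resemble one another, since the macrolides themselves will correlate strongly. I'd read that as no evident cross-resistance, without excluding a weak association.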